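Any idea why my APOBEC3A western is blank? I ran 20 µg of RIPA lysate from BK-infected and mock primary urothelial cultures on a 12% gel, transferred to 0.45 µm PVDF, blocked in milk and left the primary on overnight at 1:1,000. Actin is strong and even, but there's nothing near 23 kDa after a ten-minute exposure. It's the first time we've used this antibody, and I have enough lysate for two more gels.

Most likely there is too little APOBEC3A to detect, but your antibody is also unproven. Check your harvest day, since in quiescent, differentiated cultures BK induces 3A late, around three weeks. Dividing cultures may differ.

1. Use one gel to separate these possibilities, running lysate from APOBEC3A-transfected cells or interferon-treated monocytes beside 40 µg of your samples, if you can spare it.
2. Use 0.2 µm PVDF to limit transfer losses, and check around 23 kDa with Ponceau.
3. Confirm that the secondary matches, and try the primary at 1:500 with high-sensitivity ECL.

If the control is blank, change antibody before using your remaining lysate. If only the control shows, your samples are below detection, so save the last gel for APOBEC3B and VP1 to confirm infection, and measure 3A and 3B by RT-qPCR in new cultures, including a harvest once lytic changes appear.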